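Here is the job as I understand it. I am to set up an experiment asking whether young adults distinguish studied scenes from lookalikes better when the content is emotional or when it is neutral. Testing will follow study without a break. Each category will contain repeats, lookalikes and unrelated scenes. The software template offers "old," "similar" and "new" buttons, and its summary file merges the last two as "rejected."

The merged column is what catches my eye, because its two answers pull in opposite directions. When young adults are tested on scenes without delay, "new" responses to lookalikes give neutral scenes the better score, and "similar" responses give it to emotional scenes. This reversal is clear for negative scenes and weaker for positive ones. Merging would hide it, so I must save the individual answers.

For every participant, within each category, I'll subtract the share of repeats called "new" from the share of lookalikes called "new." Next I'll subtract the share of unrelated scenes called "similar" from the share of lookalikes called "similar." Both go in the report, beside the full response table and ordinary recognition, meaning "old" to repeats minus "old" to unrelated scenes.

Matching rankings would let me proceed. Opposite rankings would leave me stuck, since the evidence doesn't identify the better score. In that event I'll state that the finding turns on scoring, and try a forced choice between studied scenes and their own lookalikes, using unused pictures, before I favor either category.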